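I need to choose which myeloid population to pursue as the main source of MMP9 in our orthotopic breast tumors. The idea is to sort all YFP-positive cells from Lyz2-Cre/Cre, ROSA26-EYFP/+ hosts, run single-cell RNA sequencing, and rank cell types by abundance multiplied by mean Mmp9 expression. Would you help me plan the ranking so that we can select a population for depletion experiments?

A YFP-positive pool need not have the same composition as the tumor's myeloid infiltrate. One mammary model with your reporter genotype has about half its tumor monocytes and macrophages labeled, but only around two in ten tumor neutrophils, the latter in mice additionally carrying stabilized β-catenin. Lung gives a rosier picture, with better neutrophil coverage and almost complete alveolar macrophage labeling. Such tumor fractions would shrink neutrophil abundance more than twofold relative to macrophages, which could reverse your ranking.

Because the picture is mixed across laboratories, begin with flow cytometry on about three of your tumors at the sequencing endpoint. Assign live cells to populations by surface staining, then determine each population's YFP-positive share. Take population-specific and tissue-specific cutoffs from a tumor-bearing Cre-negative mouse, and confirm detection with alveolar macrophages from lung digested alongside.

Keep the YFP sort if every candidate population is well covered, and otherwise try collecting by myeloid surface markers. In either case, use the antibody-defined counts as the abundance term when choosing your depletion target.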